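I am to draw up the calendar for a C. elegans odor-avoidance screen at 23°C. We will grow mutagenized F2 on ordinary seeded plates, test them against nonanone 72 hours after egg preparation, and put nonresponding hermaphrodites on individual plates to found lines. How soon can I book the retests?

The tested animals have to become mothers, so I should check their age. Selection that comes after the fertile period loses candidates and stalls the schedule. For Day 4 adults, I would allow for crosses with young males and a prior FUdR pulse, 25 µM from 48 to 72 hours, which can boost their late broods.

But 72 hours at this temperature is only Day 1. These hermaphrodites have their own sperm and most of their egg laying ahead, so neither measure is needed. Selfing also keeps recessive mutations homozygous, making the very next generation testable. I'll keep the ordinary plates, let the candidates self, and book retests for three to four days after picking.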